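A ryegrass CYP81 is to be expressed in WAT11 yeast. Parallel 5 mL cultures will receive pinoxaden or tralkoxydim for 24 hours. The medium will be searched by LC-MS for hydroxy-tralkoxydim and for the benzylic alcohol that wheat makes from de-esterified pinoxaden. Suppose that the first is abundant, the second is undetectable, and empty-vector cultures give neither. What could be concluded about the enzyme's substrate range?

Failed expression, the usual suspect, is excluded by the turnover of tralkoxydim.

Notice instead that the negative rests on one late look for a compound that can react further. An intermediate may be absent because it was never made or because it was all consumed, and an irreversible step downstream favors the second possibility. The benzylic alcohol is such an intermediate. It can be oxidized through the aldehyde to the carboxylic acid, probably by the P450 or host dehydrogenases. Reductases can return the aldehyde to alcohol, but do not rescue the acid. An enzyme that accepts both herbicides could thus be reported as selective.

Nothing can yet be concluded about pinoxaden. In 24-hour CYP81 cultures its expected product is the acid, even though hydroxy-tralkoxydim survives the same treatment. Search at [M+H]+ 347.160 as well as the alcohol's 333.181, allowing for a peak up to several hundred times smaller than that of hydroxy-tralkoxydim. Acid above empty-vector background, verified by fragmentation or a standard, supports the initial hydroxylation.

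If the acid is also missing, assay microsomes. Cells that oxidize one herbicide can conceal the same enzyme's activity toward another, so a verdict of inactivity requires both assays.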